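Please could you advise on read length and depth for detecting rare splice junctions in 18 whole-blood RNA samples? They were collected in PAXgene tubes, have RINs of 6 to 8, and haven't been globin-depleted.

I'd use stranded, paired-end 150 bp reads at about 100 million pairs per sample, with globin depletion during library preparation. Globin can take half or more of the mRNA reads in whole blood, and you can still remove it from extracted RNA.

- With RINs of 6 to 8, use combined rRNA and globin depletion, such as Illumina Stranded Total RNA with Ribo-Zero Plus, starting from 100 to 500 ng of DNase-treated RNA. This avoids the 3' bias of poly(A) selection, at the cost of more intronic reads.
- Ask for inserts of around 250 to 300 bp. If they come out nearer 200 bp, paired 100 bp reads are better value.
- Prepare all 18 together, with unique dual indexes and ideally UMIs, to distinguish independent molecules from PCR duplicates.
- Align with STAR in two-pass mode, initially requiring three to five distinct, uniquely mapped fragments per novel junction. Confirm important ones by RT-PCR.

About 50 million pairs will do for common splicing changes, while very rare junctions may need 200 million. Subsample the first run to see whether well-supported junctions are still accumulating, then top up the same libraries if needed.

If you have particular genes in mind, check their whole-blood expression in GTEx first. Below roughly 1 to 5 TPM, targeted capture or amplicon sequencing is a better buy than extra depth.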